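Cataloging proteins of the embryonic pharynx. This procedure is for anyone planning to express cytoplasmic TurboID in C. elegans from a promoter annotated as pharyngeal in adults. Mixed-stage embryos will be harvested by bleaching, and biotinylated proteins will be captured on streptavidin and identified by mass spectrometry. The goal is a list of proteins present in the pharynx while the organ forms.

The standard shortcut is to call everything enriched over a no-enzyme control pharyngeal, but a promoter specific in adults can be active elsewhere in embryos. Proteins labeled in those cells would pass the same filter.

1. Fuse a fluorescent protein to TurboID, keeping the promoter fragment and copy number intended for harvest. Stray expression may reflect features of the construct, so inspect the one you will use.

2. Image entire embryos from early cleavage through the oldest stage collected. This step matters most, because biotin stays on proteins after the enzyme is gone and lysis erases their tissue of origin.

3. If cells outside the pharynx express the fusion, choose another promoter and repeat the imaging. More replicates will not remove proteins that are reproducibly labeled in the wrong tissue.

4. Process stage-matched embryos lacking TurboID in parallel, to account for naturally biotinylated proteins and bead binders.

5. Scale up only a line whose signal stays within the developing pharynx throughout the labeling period, and build the catalog from that line.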